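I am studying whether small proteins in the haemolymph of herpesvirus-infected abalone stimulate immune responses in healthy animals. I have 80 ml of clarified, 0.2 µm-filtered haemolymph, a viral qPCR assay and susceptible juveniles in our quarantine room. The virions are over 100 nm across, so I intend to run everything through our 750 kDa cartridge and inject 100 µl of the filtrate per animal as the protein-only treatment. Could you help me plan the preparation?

A quick run could credit host proteins with responses that actually come from infection. Membrane ratings are nominal, and pores vary in size. With the related oyster virus OsHV-1, a 750 kDa hollow fibre can let through about 5% of the load, including infectious particles. A twentieth of a heavy dose can still kill injected oysters about as well as the whole dose, so select your cartridge by what its filtrate does to animals.

1. Make 500 kDa your first candidate. Going tighter will probably cost more of your protein.
2. Run about 10 ml through 750, 500 and 300 kDa in turn, concentrating tenfold at each stage. Save a sample of each permeate and send the rest onward.
3. Bring the fractions back to their starting volume with virus-free seawater, allowing for the samples removed.
4. Measure each by qPCR. Log reduction is log10(feed concentration/permeate concentration). Multiply copies per ml by 0.1 ml to obtain the dose per abalone, which matters more than the percentage removed.
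5. Collect particles on 0.02 µm filters, stain with SYBR Gold and count by epifluorescence. Counts of the same order as genome copies argue against free DNA, although phages stain too.
6. Compare survival in juveniles given each fraction, untreated feed or seawater. This is the deciding step, and any qPCR-positive permeate counts as infectious until it passes. If infectivity remains, refilter or use a lower cutoff.

The support for 500 kDa is thin and concerns oyster virus and one make of module. Also, a membrane placed second in a series receives an already depleted feed. If you filter the main batch directly, test that permeate separately. Report a successful preparation as having no detectable infectivity, since survival cannot establish that every virion is gone.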